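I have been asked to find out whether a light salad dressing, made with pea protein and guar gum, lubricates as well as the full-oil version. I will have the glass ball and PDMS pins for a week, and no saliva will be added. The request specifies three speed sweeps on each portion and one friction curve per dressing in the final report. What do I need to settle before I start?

The three sweeps will all be run on the same portion, so each inherits whatever the previous one did. I cannot count them as independent replicates.

That could affect the answer. In one family of sunflower-protein mayonnaises on glass and PDMS, friction can fall with every sweep, proportionally more in the reduced-fat products. Throwing out the first as running-in can then nearly erase the full-fat advantage, while pooling dilutes it. Whether the sample breaks down or leaves a slippery film is unsettled. My dressings have different stabilizers, so here it is only a risk, but saving and inspecting each sweep costs almost nothing.

I will borrow a workable procedure, with three batches per dressing, four fresh loadings per batch and new pins for each batch. Each loading will be 1 g, held at 37 °C and 1 N. After a 5 min rest, I will ramp logarithmically from 10⁻⁶ to 10³ mm/s, then repeat the rest and ramp twice with the sample in place. Between loadings I will clean the holder and pins with water and ethanol and dry them.

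At each speed I will average across loadings while holding the sweep number fixed, which gives three curves per dressing. Before reducing those to one, I will plot both dressings by sweep number and loading order to see whether the gap shrinks or the ranking flips. I will also look above about 500 mm/s, where later sweeps in those mayonnaises can swing sharply.

If only the first loading on new pins stands out, I will try preconditioning. If the sweeps agree within replicate scatter for both dressings, I will supply the single curves requested, counting each loading once. If a drift comes back whenever I reload, I will keep sweep one and report three separate comparisons.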